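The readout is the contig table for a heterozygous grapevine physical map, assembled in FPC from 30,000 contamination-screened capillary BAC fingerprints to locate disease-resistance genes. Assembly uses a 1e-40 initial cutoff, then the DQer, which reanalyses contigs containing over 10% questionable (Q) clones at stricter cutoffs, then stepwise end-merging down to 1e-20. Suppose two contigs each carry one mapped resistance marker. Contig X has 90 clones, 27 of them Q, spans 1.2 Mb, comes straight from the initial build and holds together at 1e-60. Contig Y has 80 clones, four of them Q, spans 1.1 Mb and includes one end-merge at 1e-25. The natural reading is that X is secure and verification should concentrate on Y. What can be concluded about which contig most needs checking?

X has 27 Q clones out of 90, or 30%, while Y has 5%. If X were a correct, well-ordered contig, I would expect it to survive a stricter cutoff, which it does. I would also expect most clones to fit its consensus band map, and nearly a third fit poorly.

Could a wrong contig survive 1e-60? The cutoff measures how unlikely the band sharing is by chance, so tightening it removes coincidental overlaps. It does not separate clones that share many bands because they come from near-identical duplications or from the two haplotypes. Resistance genes often lie in duplicated clusters, and this vine is heterozygous. Either situation could give strong overlaps with no consistent linear order, and contamination screening removes neither.

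Coming straight from the initial build is no reassurance, then. At 30%, X would have triggered the DQer, so remaining intact means only that the DQer failed to split it. The conflict is still there, although labs report mixed results on whether a high remaining Q fraction signals a chimera.

Does depth help? X has 75 clones per Mb and Y about 73, which argues against wholesale stacking of several copies in X. It does not exclude a partial collapse or a join through a shared repeat, particularly as mismatched bands can inflate the estimated length. X could also be one true locus with mixed haplotypes or poor fingerprints, so I can't call it chimeric, but even then its clone order is doubtful. A single marker anchors one spot and tests none of this.

Y's merge at 1e-25 is weaker than its other overlaps, and its low Q count doesn't validate it, because a false end-to-end join need create few Q clones. Still, that is one identifiable junction with no reported evidence against it, whereas X shows substantial unexplained conflict.

I conclude that X most needs checking, although the table doesn't prove it wrong. I would genetically map BAC-end markers from its ends and interior first, and treat Y's merge as provisional until a marker confirms that overlap.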